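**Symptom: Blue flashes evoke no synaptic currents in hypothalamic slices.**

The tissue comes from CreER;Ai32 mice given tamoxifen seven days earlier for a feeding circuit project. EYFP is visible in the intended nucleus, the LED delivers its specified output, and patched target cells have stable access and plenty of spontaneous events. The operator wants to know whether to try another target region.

**Likely cause:** The labelled neurons may not be firing yet. A week after induction, even fluorescent cells may depolarize by only a few millivolts per flash.

**Remedy:** Keep the target and repeat at least three weeks after tamoxifen. That interval is borrowed from a single dorsal horn line, so check it by tracking peak photocurrent across induction intervals, using 500 ms steps at −70 mV. Before calling any target unconnected, confirm that labelled neurons spike from rest with your actual light intensity, pulse length and rate.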